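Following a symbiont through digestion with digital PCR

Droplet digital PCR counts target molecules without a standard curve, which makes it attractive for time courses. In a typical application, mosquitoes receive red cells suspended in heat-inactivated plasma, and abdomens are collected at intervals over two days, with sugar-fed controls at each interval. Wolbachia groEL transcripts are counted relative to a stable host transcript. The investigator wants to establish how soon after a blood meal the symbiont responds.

Include a matched unheated meal at every time point. Split each donor's plasma, heat half at 56°C for 30 minutes, and mix each portion 1:1 with the same washed cells. Avoid EDTA, which inhibits complement. Judge onset from unheated versus sugar, and measure the effect of heating from unheated versus heated. Heating is a treatment that can abolish an early rise in Wolbachia transcripts, and precise counting cannot recover a response that never occurred. Evidence is limited to six hours in Aedes albopictus, so let your own curves establish what happens later.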